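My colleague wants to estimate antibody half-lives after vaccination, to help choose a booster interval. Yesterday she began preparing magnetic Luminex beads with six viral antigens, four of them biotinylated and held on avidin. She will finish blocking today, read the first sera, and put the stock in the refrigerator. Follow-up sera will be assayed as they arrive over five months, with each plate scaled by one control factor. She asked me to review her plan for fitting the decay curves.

Refrigerating the stock and scaling each plate is customary, but less stable antigens, particularly biotinylated ones, can gain or lose signal over weeks at 4°C. One factor cannot correct both directions, so bead aging would distort her half-lives. She should freeze single-use aliquots of each region at −80°C today, straight after blocking. The beads tolerate one freeze-thaw in ordinary storage buffer. Each visit then gets a new set, never refrozen. Long-term evidence is thin, so she should check thawed against refrigerated beads tomorrow and follow each antigen's control signal throughout.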